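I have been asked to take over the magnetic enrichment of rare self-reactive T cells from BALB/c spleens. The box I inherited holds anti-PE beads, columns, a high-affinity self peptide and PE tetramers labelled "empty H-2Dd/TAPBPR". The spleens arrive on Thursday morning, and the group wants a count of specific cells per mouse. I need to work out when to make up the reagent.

I had better start on Wednesday. An hour on Thursday is tempting, but chaperoned H-2Dd takes up even good peptides slowly, and I cannot wash away TAPBPR that is still attached. Partly loaded tetramers stain less efficiently, so I could lose cells at the column. I'll add ten moles of peptide per mole of MHC monomer and leave it at 4 °C overnight. After biotin blocking and spin washing, I'll run SDS-PAGE against a sample without peptide. I want the 45–50 kDa TAPBPR band gone before I stain. If it lingers, loading continues.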